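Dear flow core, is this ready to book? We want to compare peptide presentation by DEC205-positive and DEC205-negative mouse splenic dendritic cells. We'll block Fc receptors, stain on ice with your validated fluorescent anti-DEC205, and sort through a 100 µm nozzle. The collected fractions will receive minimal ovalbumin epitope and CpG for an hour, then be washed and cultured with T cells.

Most people would worry about antibody sticking to Fc receptors, but your blocking step covers that.

What caught my eye was a targeting molecule sharing a protocol with two other things that bind cells. When such components are joined, each can drag the others to its own binding sites. Coupled to anti-DEC205, that minimal epitope lights up receptor-negative dendritic cells, even on ice and despite receptor blockade, and coupled CpG adds further binding. In a sort, this could put the wrong cells in your positive tube.

All of that requires a physical link to the antibody. Your peptide and CpG are free, and the cells won't meet them until sorting is over, so neither can affect the gates. Please go ahead and book. Use our usual antibody dilution, bring your compensation and gating controls, and pulse equal numbers of collected cells for the hour you planned.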